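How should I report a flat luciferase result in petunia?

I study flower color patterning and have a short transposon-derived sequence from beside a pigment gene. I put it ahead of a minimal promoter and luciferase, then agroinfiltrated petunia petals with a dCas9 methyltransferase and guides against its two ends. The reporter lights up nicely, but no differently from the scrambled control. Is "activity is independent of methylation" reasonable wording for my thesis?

**Best answer:** That wording goes beyond your data. The petals may have methylated the incoming DNA themselves, and your reporter might even be bright because of it. Adding more would then show nothing.

Try taking methylation away with dCas9 fused to the human TET1 catalytic domain. Make a guide for the middle too, and give every guide its own infiltration, because edits may not reach far. Include dead TET1, dCas9 alone, and both promoter-only and methylation-independent reporters.

Within flowers, compute R = (targeting/scrambled, active TET1) ÷ (targeting/scrambled, dead TET1), then test whether log R differs from zero across plants. An R under one says methylation helps expression, and an R over one says it hinders expression. Matching shifts in the inactive controls point to binding.

This advice rests on limited, indirect evidence from N. benthamiana leaves, and your enzyme could simply be weak. Bisulfite sequencing with scrambled and targeting guides will distinguish those explanations. If the sequence starts fully methylated, do the addition experiment in baker's yeast, which lacks DNA methylation, remembering that it also lacks plant regulators. Until you show that methylation changed, write "inconclusive."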